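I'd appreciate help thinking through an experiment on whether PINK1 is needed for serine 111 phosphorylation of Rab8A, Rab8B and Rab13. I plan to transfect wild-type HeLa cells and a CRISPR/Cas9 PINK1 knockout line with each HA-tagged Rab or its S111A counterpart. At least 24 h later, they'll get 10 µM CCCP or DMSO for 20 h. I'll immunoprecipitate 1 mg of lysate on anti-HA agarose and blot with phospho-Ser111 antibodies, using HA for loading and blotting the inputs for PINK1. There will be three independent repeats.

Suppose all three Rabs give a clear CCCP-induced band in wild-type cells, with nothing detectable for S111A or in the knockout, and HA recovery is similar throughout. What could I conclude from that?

Your controls cover the main alternative readings. Loss of the band with S111A indicates that the antibodies depend on that residue, and its induction by CCCP at similar HA recovery argues against recognition of unmodified Rab. Similar recovery also means that the blank knockout lanes aren't explained by poor transfection, failed immunoprecipitation or loss of Rab protein. The inputs should confirm that full-length PINK1 accumulates with CCCP in wild-type cells and is absent from the knockout.

Twenty hours of CCCP is a substantial stress, so one might wonder whether the phosphorylation is simply a general response to injury. However, both lines receive the same treatment and yield comparable amounts of Rab. A stress response independent of PINK1 should therefore appear in both. An unrelated defect in the knockout line would have to abolish the signal on all three Rabs, under a stimulus known to activate PINK1, which is much less likely than the intended deletion being responsible. Re-expressing wild-type and kinase-inactive PINK1 would formally settle that and test the need for catalytic activity.

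The experiment addresses dependence, and it leaves open which enzyme transfers the phosphate, since PINK1 could act through another kinase or a phosphatase. Because HeLa cells express little or no Parkin, the response is also unlikely to need Parkin.

With that pattern in three independent repeats, you could conclude that CCCP induces Ser111 phosphorylation of expressed Rab8A, Rab8B and Rab13 in HeLa cells, and that PINK1 is required for this response at the sensitivity of your blots.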